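RNA hairpins are meant to reveal what a gene does by silencing it. In fly neurons, however, a hairpin with no target can activate the energy sensor AMPK, perhaps by occupying the silencing machinery. Against flies expressing no hairpin, the rise seems to belong to the gene.

Fusions to the DNA-binding protein TetR are meant to reveal gene-activating domains. In a rodent malaria parasite, bare TetR can drive expression too, so detaching the entire fusion exaggerates the domain's contribution. Both comparisons remove a whole tool in order to test one part.

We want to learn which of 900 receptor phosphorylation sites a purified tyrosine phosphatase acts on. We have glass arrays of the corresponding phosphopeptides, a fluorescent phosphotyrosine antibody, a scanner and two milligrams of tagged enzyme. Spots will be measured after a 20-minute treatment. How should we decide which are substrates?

Here the tool is a protein, and the part of interest is its chemistry. A buffer slide would omit both, so enzyme that merely covered a site could be scored as having dephosphorylated it, inflating the list. Even inactive mutants can dim more spots than the working enzyme, and the reason is unknown.

A dimmer spot therefore identifies only a candidate. Run buffer, enzyme and an equal concentration of catalytic mutant, the counterpart of the targetless hairpin. Because this mutant may hold on to real substrates, follow up shared hits instead of discarding them. Use an antibody against the enzyme to find retained protein. Then test soluble hits, a random non-hit and a known substrate, quenching at intervals with 1% trifluoroacetic acid, and require HPLC evidence of accumulating product.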